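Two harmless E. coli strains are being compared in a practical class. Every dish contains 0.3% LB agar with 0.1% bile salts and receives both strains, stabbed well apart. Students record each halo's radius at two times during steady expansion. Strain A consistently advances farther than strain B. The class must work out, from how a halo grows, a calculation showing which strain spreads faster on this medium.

Dismissing A's lead as an artefact of bile would discard a valid result. Bile can soften agar, which confounds comparisons between plates with and without it. Here, both strains cross the same gel.

A front advancing steadily at rate v gains distance v × (t₂ − t₁), so v = (r₂ − r₁)/(t₂ − t₁). That rate depends on strain and medium. Within a dish the medium is fixed, so subtracting B's rate from A's gives the strain difference on this medium. Average those differences across dishes and report a confidence interval as usual.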